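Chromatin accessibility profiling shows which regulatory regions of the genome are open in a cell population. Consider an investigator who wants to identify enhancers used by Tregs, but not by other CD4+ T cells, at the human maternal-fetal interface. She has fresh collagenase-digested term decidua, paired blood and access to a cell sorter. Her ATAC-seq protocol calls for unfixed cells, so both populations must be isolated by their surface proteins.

The enhancers she finds will depend on which cells enter each tube. The familiar CD25-high CD127-low definition omits those decidual Tregs that express CD127. CD26 is a better partner for CD25 in this tissue, being low on Tregs and present on most conventional cells.

The comparison population matters just as much. Most decidual CD4+ cells are effectors, and PD-1 is raised in both lineages. Although PD-1-high FOXP3-negative cells are sometimes called regulatory, their expression profile suggests that they are conventional. A reference restricted to CD25-negative, PD-1-negative, CD127-positive cells is biased towards rest, so regions opened by activation may be mistaken for Treg enhancers.

The procedure begins with a stain for viability, CD3, CD4, CD25, CD26 and CD127. Display CD25 against CD26 for live CD4+ T cells, and draw the Treg region around the CD25-high CD26-low events. Leave a strip uncollected beneath it, then take the CD25-low/intermediate events as conventional. CD127, PD-1 and TIGIT may be recorded, but should exclude no decidual cell. For the paired blood, use CD25-high CD127-low Tregs and CD25-low CD127-positive conventional cells.

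Next, calibrate the boundaries. Apply the surface panel to an identically digested aliquot, fix it, and stain for FOXP3 and Helios. Locate the double-positive cells on both the CD25/CD26 and CD25/CD127 plots. If a gate holds N cells, of which D are double-positive, and the sample contains T double-positive CD4+ cells altogether, purity is D/N and recovery is D/T. Weigh both across several donors, since a very pure gate can still miss many Tregs. Finally, repeat the stain on portions of both sorted fractions. Allow for roughly a fifth of the Treg fraction not being double-positive.

The evidence is limited and laboratories do not all agree, so confirm the advantage locally. Repeat the calibration for any other tissue, gestational stage or digestion, and do not take the phenotype as proof of suppression.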